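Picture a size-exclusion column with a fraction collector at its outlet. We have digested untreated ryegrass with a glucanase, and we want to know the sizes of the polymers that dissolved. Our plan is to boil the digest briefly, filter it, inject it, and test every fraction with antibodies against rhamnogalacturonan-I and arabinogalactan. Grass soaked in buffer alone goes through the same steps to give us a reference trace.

Now, your column can only separate what reaches it. That quick boil may remove much of both signals, probably because these glycans ride on proteins that precipitate. Your reference trace shrinks as well, so everything looks consistent. Put the digest on ice instead, spin and filter it in the cold, and keep it at −80 °C until you run it, also cold. We have little evidence on how the loss varies between tissues, so inject replicate references, heated and unheated. Only if those traces agree for each antibody should you go back to boiling.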